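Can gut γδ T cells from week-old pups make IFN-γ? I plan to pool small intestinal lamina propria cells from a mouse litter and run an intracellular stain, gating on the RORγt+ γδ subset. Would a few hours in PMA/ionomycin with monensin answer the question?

A negative wouldn't answer it. In adult mouse small intestinal suspensions, this subset makes negligible IFN-γ with PMA/ionomycin alone but produces it after IL-23 priming, which reveals more producers than 20 ng/ml IL-12. That isn't established for pups, so treat IL-23 as the first thing to try.

Split your pool for 3 hours of priming with IL-23 (40 ng/ml), IL-12 (20 ng/ml), more IL-12, or nothing. Add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin for 3.5 more hours. If IL-23 wins, as you would provisionally expect, use it for subsequent litters.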